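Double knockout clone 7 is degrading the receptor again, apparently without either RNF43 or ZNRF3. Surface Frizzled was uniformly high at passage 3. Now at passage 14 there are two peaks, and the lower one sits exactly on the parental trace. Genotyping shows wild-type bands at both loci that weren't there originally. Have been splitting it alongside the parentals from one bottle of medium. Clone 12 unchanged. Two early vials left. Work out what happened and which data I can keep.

Clone 7 has almost certainly been contaminated with parental cells. Wild-type alleles returning at both loci, alongside a peak matching the parentals, cannot reasonably be explained by reversion or a new degradation route. The shared bottle is the likely source. To confirm, sort and genotype both peaks: the low one should be wild type and the high one should carry clone 7's edits. STR profiling won't distinguish them.

Keep the passage 3 data and everything from clone 12. Treat later clone 7 results as suspect, and date the contamination using old flow files, pellets or DNA. Keep results up to the last demonstrably clean passage and repeat the rest, especially blots and reporter assays, which average both populations. Gating on the high peak is only good for provisional use. Drop the claim of degradation without RNF43 and ZNRF3.

Discard the mixed culture after sampling, along with the shared medium. Thaw one early vial, check its genotype and surface Frizzled, and freeze about ten vials before experimenting. Leave the second frozen unless the first fails. If both are mixed, single-cell sort Frizzled-high cells and genotype the resulting clones.

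From now on, give each line its own medium, PBS and trypsin, with one line in the hood at a time. Replace the parentals from stock too, since cells may have travelled both ways.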